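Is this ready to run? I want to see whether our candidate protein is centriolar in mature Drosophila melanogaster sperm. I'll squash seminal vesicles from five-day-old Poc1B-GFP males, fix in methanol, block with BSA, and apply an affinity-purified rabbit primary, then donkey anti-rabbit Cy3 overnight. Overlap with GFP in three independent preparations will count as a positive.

Your test rests on two signals coinciding. Overlap shows where a probe has settled, but not what holds it there, so a probe that sticks near the reference marker passes just as reproducibly as a specific one.

Your secondary is likely to do exactly that. Most tested goat and donkey IgG conjugates label the nuclear base of mature sperm without any primary, partly overlapping the centriole. Nobody knows why. You could therefore call your protein centriolar even if sperm contain none.

Before running, change to an anti-rabbit alpaca VHH or chicken IgY secondary. Those tested leave this region unlabeled, but they are few, so try yours alone with identical incubation and imaging, and choose a dilution that leaves the nuclear base blank. Do this on mature sperm, because earlier stages can look clean even with an offending reagent. Since your primary is also IgG, include matched nonimmune rabbit IgG, and confirm a positive with a tagged candidate or sperm lacking it.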